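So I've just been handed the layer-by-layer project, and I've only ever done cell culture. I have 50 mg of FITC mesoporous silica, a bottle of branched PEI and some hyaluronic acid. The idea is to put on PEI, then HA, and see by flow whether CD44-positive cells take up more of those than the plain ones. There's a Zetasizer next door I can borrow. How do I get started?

Start with a 5 mg trial, following each layer on the Zetasizer. Sonicate the silica in water at 1 mg/mL, then drip it into an equal volume of stirred PEI at 1 mg/mL, pH 7. After 30 minutes, spin at about 12,000 g for 10 minutes and wash three times, since free PEI is toxic. Repeat with HA, keeping everything dark.

In 1 mM NaCl, expect zeta potential to go from roughly −20 to +30 to −25 mV. If size jumps, add particles more slowly into more polymer. Never dry the pellets.

PEI can dim FITC severalfold or more, hiding extra uptake. HA may alter that, so compare brightness after each layer at equal silica concentration.

For flow, try 25 µg/mL for two to four hours, with a viability stain and trypan blue to quench surface fluorescence. Test CD44 dependence by preblocking with excess free HA. Even brightness-corrected flow is qualitative, since intracellular pH also affects FITC. For cell-associated amounts, digest washed cells overnight in 1 M NaOH and read fluorescence against identically treated standards of each preparation.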